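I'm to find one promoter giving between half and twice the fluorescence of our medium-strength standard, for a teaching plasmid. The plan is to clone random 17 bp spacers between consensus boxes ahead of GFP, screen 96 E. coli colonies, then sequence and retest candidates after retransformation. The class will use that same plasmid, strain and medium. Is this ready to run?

Promoters can behave differently when moved, but this one will stay where I test it.

I do notice that I'll see only what cloning lets through, and a filter that depends on sequence can hide much of a pool. Near-optimal promoters can mostly disappear before forming colonies, even with translation turned down. The remainder understate the maximum and overrepresent motifs that curb transcription. If I wanted the range or sequence rules, I'd need to compare yield and composition with weak and promoterless libraries.

Could that loss change my answer, though? I need one tolerable, moderate promoter, measured directly. Missing variants can't alter its fluorescence, and one that kills its host would be useless in class. I'll run the plan as written and keep a clone that retests within the window.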